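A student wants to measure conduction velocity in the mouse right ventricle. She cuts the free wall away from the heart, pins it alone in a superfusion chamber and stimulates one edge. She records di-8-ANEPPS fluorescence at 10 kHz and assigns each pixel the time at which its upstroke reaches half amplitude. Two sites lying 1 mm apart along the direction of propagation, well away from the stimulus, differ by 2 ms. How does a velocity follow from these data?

An optical upstroke sums the light from all the stained tissue that a pixel sees. Write it as F(t) = A·u(t) + B·v(t), where u and v rise from zero to one in the surface wall and in any deeper structure, and A and B are their amplitudes.

The half-amplitude threshold is (A + B)/2. If the deeper contribution is smaller and arrives later, the surface signal must reach u = 1/2 + B/(2A) to cross it, so the crossing comes late. This probably explains why right ventricular times can be about 2 ms late in intact mouse hearts paced from the left, where the septum lies underneath. There, one inspects for a slow second phase and retimes by the derivative peak.

Here the free wall is alone in the chamber. With no septum beneath it, B = 0 and the threshold reduces to u = 1/2, the midpoint of the wall's own upstroke. The dye and sampling are fast enough to resolve that point.

The student should keep her times and divide distance by delay: 1 mm / 2 ms = 0.5 m/s.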